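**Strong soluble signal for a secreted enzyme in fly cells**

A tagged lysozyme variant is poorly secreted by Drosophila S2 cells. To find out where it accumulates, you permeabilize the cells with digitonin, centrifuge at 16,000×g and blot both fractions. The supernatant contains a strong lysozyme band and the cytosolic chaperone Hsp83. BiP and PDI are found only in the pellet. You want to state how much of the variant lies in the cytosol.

**Possible cause:** Some lysozyme may be inside transport vesicles too small to pellet. ER residents reveal ER rupture but can miss these carriers. For now, report the band as an upper limit on extracted free protein.

**Action:** With digitonin titrated for S2 cells, prepare fresh supernatant, save an aliquot, and centrifuge the rest at 100,000×g for 30 minutes at 4°C. Blot all fractions. Hsp83 should stay soluble, while a vesicle marker, such as the fly counterpart of ERGIC-53, should be cleared.

Next, incubate both supernatants with trypsin, starting at 0.3 mg/ml for one hour at 4°C, with and without Triton X-100. Material that sediments and needs detergent for digestion is enclosed. If lysozyme resists even with detergent, use detergent-free immunodepletion alongside an irrelevant antibody.

**Reporting:** Correct for cell equivalents and divide the final supernatant signal by the sum of that signal and both pellets. This excludes aggregated and surface-bound protein. Vesicles may explain little of the original band or all of it. The evidence is limited to qualitative work in human cells, so measure their share in yours.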